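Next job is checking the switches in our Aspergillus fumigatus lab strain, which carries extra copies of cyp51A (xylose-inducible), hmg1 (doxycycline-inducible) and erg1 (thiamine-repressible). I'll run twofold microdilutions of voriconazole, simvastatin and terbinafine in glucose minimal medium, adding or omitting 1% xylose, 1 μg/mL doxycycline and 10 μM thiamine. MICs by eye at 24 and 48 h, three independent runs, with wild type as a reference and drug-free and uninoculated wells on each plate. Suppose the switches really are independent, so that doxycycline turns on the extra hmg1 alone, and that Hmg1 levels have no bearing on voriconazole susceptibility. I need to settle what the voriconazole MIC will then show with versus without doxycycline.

If this comparison misled me despite clean control wells, where would the error have entered? I would suspect doxycycline acting on the fungus directly. Drug-free wells could grow normally while a mild stress showed up only alongside voriconazole. Tetracyclines can chelate iron and disturb mitochondrial translation, and Cyp51 needs haem, so there is a plausible route to greater azole sensitivity.

But how much do I have? A dose of 1 μg/mL is about 2 μM, below the iron in usual minimal medium recipes and far below the magnesium. I would expect such interactions to need tens of micrograms per millilitre or more. A reproducible twofold shift here seems unlikely, and wild type with and without doxycycline would reveal a direct effect.

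I also wonder whether the other switches could confuse the comparison. Xylose should raise the voriconazole MIC by inducing cyp51A, and thiamine changes erg1 expression in the same pathway. However, if I compare wells matched for both additives and read at the same time, those effects are shared. By assumption, doxycycline alters neither switch, and the extra Hmg1 is irrelevant.

So I expect the same voriconazole MIC with and without doxycycline, allowing for occasional one-dilution scatter with no consistent direction. That should hold at the baseline MIC without xylose and at the raised MIC with it, even if both creep upward by 48 h. I would look to the simvastatin MIC, which should rise, for evidence that doxycycline actually switched hmg1 on.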